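A measure that responds to two things will credit one with the work of the other. That is what I take from my reading on wheat. Certain infrared indices make a leaf's underside seem wetter than its top, probably because they sense structure or composition along with water. The gap can exceed the effect of irrigation, so a ranking of plants could mostly reflect which side was scanned.

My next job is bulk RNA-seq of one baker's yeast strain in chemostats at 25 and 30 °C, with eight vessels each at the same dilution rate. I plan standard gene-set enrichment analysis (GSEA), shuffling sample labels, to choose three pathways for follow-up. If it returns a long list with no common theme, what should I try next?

I would be tempted to tighten the cutoff, but I too am ranking on an index with several inputs, and a stricter cutoff may just retain whatever the unwanted input favours. My index is the signal-to-noise ratio, and my equivalent of leaf structure is read count. Chemostats are built to be reproducible. With little biological scatter, abundant genes outscore scarce ones at equal fold change, and shuffled labels never recreate those scores. I could spend months on a pathway promoted by three plentiful transcripts.

Low dispersion makes sample-permuting GSEA report false enrichment, but whether my yeast is affected is only a suspicion. I will estimate dispersions from raw counts in edgeR, and draw score boxplots for 1,000-gene bins of increasing count. I can't fix abundance as one can fix the leaf face, so if the boxes keep widening I will change the test: preranked GSEA on all expressed genes, unweighted, with gene-set permutation. Since that ignores gene correlation, I will check my three choices with camera.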